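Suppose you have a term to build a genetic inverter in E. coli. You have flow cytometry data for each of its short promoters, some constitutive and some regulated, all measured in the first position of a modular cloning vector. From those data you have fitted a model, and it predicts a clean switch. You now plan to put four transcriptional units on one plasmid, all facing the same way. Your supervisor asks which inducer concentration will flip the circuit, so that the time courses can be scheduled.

You cannot give that concentration yet, because three of your promoters are about to get a different upstream scar. RNA polymerase touches DNA upstream of the -35 box, and with a minimal promoter, the scar lies right there. Those four bases can change expression tenfold or more. If the repressor falls that far, your predicted threshold means little. A translational insulator won't help, since the change is in transcription, and you can't borrow a correction from another promoter, since each responds differently.

Start with your margin. A reporter at B times autofluorescence that falls f-fold ends at 1 + (B - 1)/f. Use ten for an unmeasured combination, so 31 becomes 4. If you can't tolerate that, keep the original junction or insulate. Don't just design a bland spacer, because it is also DNA that polymerase touches. You have to choose it by measurement.

First, measure each promoter with a fluorescent reporter behind every junction you will use. Your target is the level that went into the model, and you build your library in the worst context.

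Second, put 36 random bases between scar and promoter. Run inverse PCR with two 5'-phosphorylated primers, each carrying 18 degenerate bases, then digest with DpnI and ligate the blunt ends. Shorter spacers seem less consistent, though the evidence is limited.

Third, run about two 96-well plates of clones through the cytometer and compare geometric means with your reference. Test regulated promoters induced and uninduced, with their regulator present.

Fourth, retest and sequence the matches. If nothing matches, change the promoter or ribosome binding site.

Fifth, treat spacer and promoter as one part, and give repeated promoters different spacers to limit recombination. Consider insulating every promoter, even those that seem insensitive.

Finally, reorder the units and confirm that levels and induction ratios hold. Polymerase can reach beyond the spacer, so measure the finished circuit's dose response, and schedule your time courses from that.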